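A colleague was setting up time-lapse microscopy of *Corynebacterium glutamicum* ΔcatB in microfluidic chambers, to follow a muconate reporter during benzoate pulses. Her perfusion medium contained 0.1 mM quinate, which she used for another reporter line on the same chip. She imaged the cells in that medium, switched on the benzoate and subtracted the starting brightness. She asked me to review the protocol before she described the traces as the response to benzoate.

Traces like these arise from uptake, conversion and reporter expression, all of which a second substrate can alter. Quinate cannot become muconate here and gives no signal alone, yet 0.1 mM can amplify the benzoate response. Baseline subtraction leaves that amplification in. I recommended replicated chambers with neither compound, benzoate (A), quinate (B) and both, then calculating E = (F_AB − F_B)/(F_A − F_none) from mean cell brightness. Values reliably above 1 indicate enhancement, which deleting qsuB, the link to protocatechuate, should remove. Its size under perfusion needs measuring.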